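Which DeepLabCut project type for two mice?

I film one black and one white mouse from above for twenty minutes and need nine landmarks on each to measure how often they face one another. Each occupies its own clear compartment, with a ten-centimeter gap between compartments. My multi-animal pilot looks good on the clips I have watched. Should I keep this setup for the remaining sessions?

Keep your multi-animal project and process the rest.

The time to reconsider is when animals touch and overlap. The software then struggles to assign points to bodies, leaving gaps and identity swaps that additional labels do little to cure. For a fixed, distinguishable pair in that situation, a single-animal project with parts like `black_nose` and `white_nose` can recover more correct points.

Your mice are in separate compartments ten centimeters apart, so their bodies never overlap in an overhead image. Assembly and linking are easy, and rebuilding the project would probably gain you little.

Do the ordinary validation first. Hand-label some frames that were not used for training, including turns, rearing and positions near the walls. Count a point as correct if it belongs to the right mouse and landmark and falls within a tolerance tight enough for your heading estimate. Divide by all hand-labeled points so that omissions count against the model. If that is satisfactory, go on to calculate the facing angles.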